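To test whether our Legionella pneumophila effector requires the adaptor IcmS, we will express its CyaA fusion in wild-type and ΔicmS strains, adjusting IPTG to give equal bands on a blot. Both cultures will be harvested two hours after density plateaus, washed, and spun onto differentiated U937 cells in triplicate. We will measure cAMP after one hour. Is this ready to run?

Unequal expression is the obvious concern, but your blot covers it. More troubling is the assumption that removing a protein changes only one thing. When other functions lean on the target, their failure gets charged to the function under study. An inhibitor of the kinase S6K1, for instance, also raises its phosphorylation, possibly removing a noncatalytic activity along with catalysis.

Your deletion has a documented second effect. On entering stationary phase, ΔicmS cells degrade DotL, the secretion system's coupling protein, while wild-type cells keep it. Even with identical harvest times, an effector that needs no adaptor could appear to need one. Secretion already operates in exponential phase, so revise as follows.

1. Blot hourly samples of both strains to find when the mutant's DotL drops.
2. Add RalF and SdeA fusions. The mutant should export RalF normally and SdeA poorly.
3. Start IPTG in early exponential phase, and allow about 2.5 hours.
4. Harvest in late exponential phase, with density still rising and DotL undiminished.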